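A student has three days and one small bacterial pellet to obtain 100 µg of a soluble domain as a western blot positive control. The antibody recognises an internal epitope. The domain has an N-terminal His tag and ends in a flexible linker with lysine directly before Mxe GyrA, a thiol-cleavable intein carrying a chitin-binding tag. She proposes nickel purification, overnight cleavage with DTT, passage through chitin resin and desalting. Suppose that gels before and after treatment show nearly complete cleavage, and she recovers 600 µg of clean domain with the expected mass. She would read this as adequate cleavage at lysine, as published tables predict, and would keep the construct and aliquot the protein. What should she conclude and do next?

Her reading depends on whether cleavage preferences measured with other proteins carry over to her domain. They might not if the fold obstructed the junction, but she has a flexible linker there, and her own gels show nearly complete cleavage. Premature cleavage in the bacteria is another familiar way to lose product. However, she captures through the N-terminal His tag, which would retain that material too, and the comparison before and after DTT shows that the treatment worked.

The lysine itself deserves a moment. Thiol cleavage leaves a reactive thioester at the C terminus, and a lysine side chain could attack it to form a lactam instead of the free acid produced by hydrolysis. That would matter if she needed the thioester for a later ligation. Here the mass is as expected, and even if it was estimated only from a gel, which would miss the loss of one water molecule, the antibody recognises an internal epitope. Either ending should blot equally well.

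Could the recovered protein be something else, or be unsuitable for the assay? Free intein and uncleaved precursor both carry the chitin-binding tag and should remain on the resin, which agrees with a clean product of the right size. Overnight DTT could disturb disulfides or folding, but an ordinary western reduces and denatures the sample anyway. Neither possibility gives her a reason to spend more of her three days on the preparation.

That leaves quantity, and 600 µg is six times her target. A positive control typically needs only nanograms to tens of nanograms per lane, so changing the junction residue or optimising cleavage would gain her nothing useful.

She can conclude with high confidence that cleavage at lysine is adequate in this construct under these conditions. She should keep the construct, aliquot and freeze the protein, and use it as her positive control.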